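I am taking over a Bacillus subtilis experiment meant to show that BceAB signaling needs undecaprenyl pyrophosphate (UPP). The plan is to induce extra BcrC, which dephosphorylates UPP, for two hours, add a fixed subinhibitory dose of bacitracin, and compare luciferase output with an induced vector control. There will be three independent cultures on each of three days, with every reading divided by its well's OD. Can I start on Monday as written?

Unequal cell numbers would be most people's first objection, but dividing by OD covers that. My own hesitation is that we push a pathway hard and then attribute any lost output to one molecule in it. Such a push can lower a cell's whole response range. At a single dose, a lower ceiling is indistinguishable from a need for more drug, although only the latter is what a modest target shortage predicts.

Here the push is BcrC, and it can halve the light from perfectly viable, normally growing cells, including when the inducing drug binds lipid II instead. There is no known explanation, and results from other labs are mixed. Our strain may or may not do it, but as written we would announce UPP dependence either way if the signal fell.

So the plan needs changing first. I will replace the fixed dose with a subinhibitory series from zero toward the plateau, read at 30 minutes. I will add a bcrC deletion and its complemented derivative, because building UPP up may be more revealing than draining it. Mersacidin will test BceAB through another target, and nisin will test the related sensor PsdAB. After comparing raw maxima, I will scale each curve to its own range and fit the half-maximal dose. Lower plateaus across drugs, with overlapping scaled curves, will mean a general effect. Only a shift peculiar to bacitracin will count for UPP.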